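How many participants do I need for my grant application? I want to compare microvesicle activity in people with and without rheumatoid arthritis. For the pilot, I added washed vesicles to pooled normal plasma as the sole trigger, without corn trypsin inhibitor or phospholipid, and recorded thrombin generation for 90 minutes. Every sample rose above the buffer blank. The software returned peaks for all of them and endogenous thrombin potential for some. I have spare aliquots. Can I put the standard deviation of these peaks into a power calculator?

Remeasure first, because those missing values probably mark curves that never finished. Their peaks lack the alpha-2-macroglobulin correction and read too high, and late curves repeat poorly. Both your standard deviation and your group difference would be distorted, while dropping those samples would discard your weakest donors.

The plasma's tissue factor pathway inhibitor (TFPI) is holding back a feeble trigger, so block it. Incubate the pool with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, starting at 100 µg/mL and titrating against weak samples and blanks. Treat the calibrator plasma identically, and keep leaving out corn trypsin inhibitor and phospholipid.

Make that pool from blood drawn into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first tube. The evidence on tubes is thin, so confirm that treated blanks stay flat for 90 minutes and that healthy curves finish.

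Then use the new peaks. For 80% power at a two-sided 5% level, you need roughly 16 × (standard deviation ÷ difference of interest)² people per group.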